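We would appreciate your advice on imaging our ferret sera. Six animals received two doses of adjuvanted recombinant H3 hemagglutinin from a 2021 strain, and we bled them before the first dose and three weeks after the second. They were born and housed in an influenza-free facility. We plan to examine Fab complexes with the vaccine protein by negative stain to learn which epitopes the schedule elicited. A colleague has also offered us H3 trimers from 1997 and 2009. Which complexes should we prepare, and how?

A Fab shows up in these images when it binds the trimer and then stays attached, by a single binding site, through purification and staining. B cells face an easier test, because their many receptors can engage antigen together. That difference matters when a subject was primed by an older relative of the vaccine strain. Vaccination can then recall antibodies that are hard to see on the vaccine protein, and finding them calls for mapping both bleeds on older antigens as well.

Your ferrets have spent their lives in an influenza-free facility, so the 2021 protein both primed and boosted them. They have no memory of the 1997 or 2009 strains to recall. Go ahead with the vaccine protein alone, which means twelve complexes.

Start by purifying IgG from both bleeds of every animal and digesting it to Fab. The first bleed should show no specific binding, and imaging it lets you confirm that. Combine roughly 500 µg of each Fab/Fc digest with 10 µg of the trimeric 2021 ectodomain, and allow 16–20 hours at room temperature.

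Next, run each mixture over a size-exclusion column and put the complex peak onto grids promptly, staining at around 20 µg/mL. Stagger the runs so that no sample waits longer than another, since unequal waits can create apparent differences in occupancy.

Aim for 100,000–400,000 particles from each complex. Side views will give you an estimate of how many Fabs each trimer carries, and three-dimensional classification will help distinguish the closely spaced sites on the head.

Finally, compare the two bleeds animal by animal, and score any new or increased site as elicited by the schedule. The counts mix antibody abundance with affinity, so use a serum binding assay if you need titers. Describe sites without Fab density as undetected. Your colleague's trimers could serve a later project on breadth, but here they would triple the imaging without being needed for your question.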